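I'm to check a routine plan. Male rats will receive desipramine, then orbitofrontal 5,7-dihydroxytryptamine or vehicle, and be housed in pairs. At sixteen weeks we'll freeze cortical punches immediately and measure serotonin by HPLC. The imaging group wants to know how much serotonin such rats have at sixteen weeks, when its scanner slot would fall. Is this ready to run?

Serotonin decaying after dissection is the obvious worry, but immediate freezing covers that.

What catches my eye is a single measurement long after an injury. Repair can erase an early difference, which misleads anyone who uses the last value to stand for earlier ones. That could easily happen with this lesion: orbitofrontal serotonin is about 80% depleted at three weeks, yet can be normal after three months. To verify a lesion during earlier behavioral tests, I'd need a separate cohort collected then.

But nobody is reasoning backwards here. The imaging group is asking about week sixteen, and we sample week sixteen. If serotonin has returned to sham levels, as I expect, that is their correct answer. I'll approve the single collection as written.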